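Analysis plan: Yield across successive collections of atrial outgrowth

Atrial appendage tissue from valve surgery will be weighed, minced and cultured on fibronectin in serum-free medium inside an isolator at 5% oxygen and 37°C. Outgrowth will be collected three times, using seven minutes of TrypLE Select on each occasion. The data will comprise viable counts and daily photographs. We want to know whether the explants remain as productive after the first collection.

A hasty analysis would label falling counts as tissue exhaustion when the dish may simply have stopped supporting attachment. TrypLE probably removes fibronectin, which serum-free medium may not replenish.

Our primary estimate will therefore come from dishes recoated after every collection except the last. Once the enzyme is rinsed away, the surface and explants will receive 10 µg/mL fibronectin in saline for 30 minutes at 37°C, followed by fresh medium.

Because evidence for this failure is limited and may be specific to the setup, each donor's tissue will be divided by mass among recoating, plain refeeding and medium supplemented with 10 µg/mL fibronectin. We will calculate viable cells per milligram at each harvest and divide each later yield by the first, comparing conditions within donors.

A decline confined to plain refeeding will be interpreted as an adhesion problem. Bare plastic and aggregates near explants will prompt time-lapse imaging to look for cells emerging and returning. We will consider exhaustion only if yields also fall with fresh fibronectin and few cells emerge.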